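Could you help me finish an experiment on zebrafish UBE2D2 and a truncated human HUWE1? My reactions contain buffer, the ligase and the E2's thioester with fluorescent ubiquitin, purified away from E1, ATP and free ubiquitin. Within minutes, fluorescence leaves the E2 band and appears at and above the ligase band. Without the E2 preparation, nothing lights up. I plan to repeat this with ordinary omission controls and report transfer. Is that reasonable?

Yes, go ahead. Omission controls can mislead when E1, ATP and free ubiquitin share a tube with a truncated HECT ligase. There, an E2 might promote a smear just by being present while ubiquitin arrives by another route, so you would need a catalytically dead E2 and a separate charging assay. Your ubiquitin all starts on the E2, and there is no E1 to activate any that falls off. Whatever becomes attached to the ligase therefore came from the E2.

1. Repeat the complete reaction, sampling at zero and at several points over the first few minutes.

2. Run the charged E2 without ligase for the same times to measure spontaneous discharge. Include ligase alone for background fluorescence.

3. Quench in nonreducing sample buffer, and reduce half of each sample. Ligase signal that disappears on reduction is thioester, while resistant signal indicates stable conjugates.

4. Plot the loss from the E2 beside the gain on the ligase.

If the pattern holds, report that zebrafish UBE2D2 transfers ubiquitin to this HUWE1 fragment in vitro. You do not need a cysteine mutant for that conclusion.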